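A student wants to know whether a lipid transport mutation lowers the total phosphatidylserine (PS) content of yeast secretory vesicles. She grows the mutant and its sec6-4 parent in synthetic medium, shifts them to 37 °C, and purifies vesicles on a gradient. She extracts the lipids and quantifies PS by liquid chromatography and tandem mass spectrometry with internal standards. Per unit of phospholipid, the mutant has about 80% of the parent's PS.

**1. Most people would first divide the mutant value by the parent value. When does that mislead?**

It misleads when vesicles without PS still give a signal. This happens when exposed PS is measured with fluorescent Lact-C2, where the background in synthetic medium may reach about two-thirds of the parent's reading, although that figure is provisional. One then measures PS-free cho1Δ vesicles from the same medium and calculates (mutant − PS-free) / (parent − PS-free).

**2. Does her measurement have that problem?**

No, because her numbers do not come from a fluorescent probe. She identifies extracted PS molecules by retention time, mass and fragmentation. The fluorescence of a vesicle contributes nothing to that reading, whichever medium the cells grew in. Her ordinary standards and extraction blanks are sufficient.

**3. What should she report?**

She should calculate the direct ratio for each independent preparation and report the mean with its uncertainty. Her estimate is a 20% reduction in total vesicle PS per phospholipid. This covers both leaflets together, which is what she wanted to know.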